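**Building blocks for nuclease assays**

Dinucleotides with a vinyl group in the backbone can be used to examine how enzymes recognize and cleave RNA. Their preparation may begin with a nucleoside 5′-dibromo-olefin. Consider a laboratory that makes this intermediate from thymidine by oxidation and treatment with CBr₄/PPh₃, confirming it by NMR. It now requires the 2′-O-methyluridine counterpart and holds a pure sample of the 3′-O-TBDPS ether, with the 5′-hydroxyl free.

Although this alcohol looks ready for oxidation, direct use gives chiefly a polar byproduct that resists further conversion. Reaction between base and aldehyde is suspected but has not been demonstrated. The remedy is N3 benzoylation. First mask the hydroxyl as its dimethoxytrityl ether to prevent ester formation. Then acylate in pyridine with benzoyl chloride and diisopropylethylamine (1.5 and 1.8 equivalents, 3–4 hours, room temperature), and remove the trityl group. The resulting alcohol undergoes oxidation and olefination in approximately 50% combined yield, which should be confirmed before the entire stock is committed.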